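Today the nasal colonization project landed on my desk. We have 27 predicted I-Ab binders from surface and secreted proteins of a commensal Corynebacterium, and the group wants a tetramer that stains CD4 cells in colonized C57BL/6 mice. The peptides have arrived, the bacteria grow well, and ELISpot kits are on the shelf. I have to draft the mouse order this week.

What I need first is enough responding cells. If I inject the organism, the response will probably be shared among many epitopes. A frequency of one in 100,000 would give just five spots per 500,000 cells, and I could discard a usable peptide.

So the peptides go into the mice, and the bacteria go into the wells. I will prime three pools of nine subcutaneously, using 100 µg per peptide plus 25 µg LPS in incomplete Freund's adjuvant. A fourth group gets only adjuvant.

On day 12, each well gets 500,000 CD4 cells and 300,000 irradiated naive splenocytes. Separate wells receive three-peptide subpools (25 µg/mL per peptide), titrated killed bacteria, irrelevant peptide, ConA or nothing. I will develop for IFN-γ at about 46 hours.

Bacterial wells cannot tell pool members apart, so I need fresh mice for narrowing down promising subpools. To pass, background-corrected peptide and bacterial counts must both top the adjuvant group's.

The evidence for this design is narrow, and passing candidates can still fail. I will budget for two tetramers and test them in colonized and sham-treated mice.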